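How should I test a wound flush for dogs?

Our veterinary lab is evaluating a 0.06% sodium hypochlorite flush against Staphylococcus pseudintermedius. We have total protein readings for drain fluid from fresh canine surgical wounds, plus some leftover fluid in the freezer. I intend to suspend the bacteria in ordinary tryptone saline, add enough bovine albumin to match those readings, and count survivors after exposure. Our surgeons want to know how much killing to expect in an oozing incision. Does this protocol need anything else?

Best answer: Your active ingredient is dilute chlorine, so the composition of the organic load matters more than its total protein. Exudate contains protein breakdown products, which probably consume chlorine more readily than folded albumin does. Low albumin alone can exaggerate killing by several logs, while high albumin with erythrocytes can conceal real activity. Supply peptides as follows.

1. Make sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2.
2. Suspend your bacteria in it. This is the crucial change, since ordinary diluent has just 1 g/L peptone.
3. Combine one volume of suspension with one of 3 g/L bovine serum albumin, without erythrocytes, and wait two minutes.
4. Add eight volumes of flush, leaving 2 g/L peptone and 0.3 g/L albumin.
5. Neutralize and plate at 1, 5 and 15 minutes, because killing may merely be delayed.
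6. Run the standard clean (0.3% albumin stock) and dirty (3% albumin plus 3% erythrocytes stock) loads alongside to expose load sensitivity.

Support for this recipe is thin and comes from human acute exudate, so use your frozen fluid to check it. Pool, centrifuge and sterile-filter the fluid, keeping any chronic samples separate and recording dilution during collection. Substitute it for the albumin at the same volume, with bacteria in ordinary diluent.

Choose conditions giving partial killing, since total kill or total failure hides disagreement. Subtract each exudate log reduction from its paired artificial-load value, and plot the differences against the pair means. A positive average means the recipe overstates efficacy. Report that average, its confidence interval and the limits of agreement (mean ± 1.96 standard deviations). A wide interval covering zero does not establish equivalence.

Tell your surgeons that the recipe may understate killing in diluted chronic exudate and is unvalidated for undiluted exudate, bleeding wounds and biofilms.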